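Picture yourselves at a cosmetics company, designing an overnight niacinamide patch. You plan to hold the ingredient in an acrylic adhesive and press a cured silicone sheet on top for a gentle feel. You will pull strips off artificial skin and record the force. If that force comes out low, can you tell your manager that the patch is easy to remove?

A quick yes could mistake a patch splitting for a patch releasing. In pirfenidone patches, Liveo MG 7-9850 silicone pressed onto DURO-TAK 87-2852 acrylic stays behind. Applied liquid above 10 mg/cm² and cured there for 20 minutes at 80 °C, it holds.

Your materials need not behave identically, so build strips both ways, near 10 and 20 mg/cm², and inspect a glove after peeling them off. Keep pressing if those strips hold there and on excised skin. If they split, try the thick liquid coat, assay the heated niacinamide, and report forces only from intact strips.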